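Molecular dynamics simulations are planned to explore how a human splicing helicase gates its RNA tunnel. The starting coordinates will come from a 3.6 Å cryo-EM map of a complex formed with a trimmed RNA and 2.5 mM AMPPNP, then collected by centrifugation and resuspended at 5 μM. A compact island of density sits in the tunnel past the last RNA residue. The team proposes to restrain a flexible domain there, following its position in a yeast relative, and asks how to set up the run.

1. What must be settled before adding restraints? The island may be AMPPNP, which could linger in the vacant tunnel despite the buffer change. Restraining protein there would manufacture a gate.

2. How is this examined? Confirm that the island is disconnected and matches a mapped nucleotide in size. Then fit AMPPNP first, checking for stacking and phosphate contacts. Because this explanation has little precedent, also prepare complexes without it.

3. What should be simulated if AMPPNP fits? Leave the domain unrestrained, and omit that nucleotide as a likely product of sample preparation.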